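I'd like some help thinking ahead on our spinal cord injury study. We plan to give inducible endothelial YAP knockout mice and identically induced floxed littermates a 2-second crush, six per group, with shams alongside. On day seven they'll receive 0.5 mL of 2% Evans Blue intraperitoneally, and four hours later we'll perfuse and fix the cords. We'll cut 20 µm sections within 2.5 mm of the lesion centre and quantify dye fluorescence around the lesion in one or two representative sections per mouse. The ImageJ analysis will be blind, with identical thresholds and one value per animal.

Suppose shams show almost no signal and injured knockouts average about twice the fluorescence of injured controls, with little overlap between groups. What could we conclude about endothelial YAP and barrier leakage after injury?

Following the dye from the peritoneum, I expect it to enter the blood, bind albumin and escape where the barrier is open. Absorption varies, and some dye goes to other tissues, but knockouts would need roughly double the plasma exposure to explain this result. That seems unlikely with the same dose in littermates, and a terminal plasma sample would check it.

Perfusion then removes intravascular dye, and the dark shams suggest that it works. Some could remain in clotted lesion vessels, but probably too little to double the signal around the lesion. Fixation retains albumin-bound dye reasonably well, and washing losses should affect both groups alike.

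Sectioning leaves most of the cord unmeasured, so could one or two sections mislead me? Signal falls with distance from the lesion, but a twofold difference with little overlap would require consistently different sampling between genotypes. Haphazard placement would mostly add scatter. With positions matched and chosen under the same blinding, I would not expect that bias.

I would conclude that endothelial YAP loss increases leakage around the lesion at day seven, supporting a role in limiting barrier damage or promoting repair, without an evident leak in uninjured cord. The twofold figure describes local dye accumulation, and does not establish doubled permeability per vessel or a direct effect on junctions.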